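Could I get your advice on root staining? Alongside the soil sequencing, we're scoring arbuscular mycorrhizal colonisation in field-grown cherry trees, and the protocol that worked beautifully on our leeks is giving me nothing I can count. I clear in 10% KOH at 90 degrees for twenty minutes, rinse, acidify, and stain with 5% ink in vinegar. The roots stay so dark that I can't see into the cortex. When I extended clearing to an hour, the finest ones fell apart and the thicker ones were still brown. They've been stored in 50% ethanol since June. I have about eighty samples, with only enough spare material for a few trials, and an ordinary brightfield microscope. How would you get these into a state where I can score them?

Add a peroxide bleach after clearing. Cherry roots contain tannins and other phenolics that KOH alone won't remove, so longer heating destroys the cortex before the colour goes. Storage in 50% ethanol is fine.

1. Select the finest laterals, ideally under 1 mm, since thicker woody roots have often shed their cortex. Rinse out the ethanol and cut them into 1 to 2 cm pieces. Mesh biopsy cassettes save handling them once soft.
2. Clear in 10% KOH at 90°C for your usual twenty minutes, replacing the solution if it turns dark brown, then rinse.
3. Bleach at room temperature in freshly mixed alkaline peroxide, about 30 ml of 3% hydrogen peroxide with 3 ml of 20% ammonia, in an open vessel in a fume hood. Check every five minutes and stop at pale straw, usually within 10 to 30 minutes, because overbleaching weakens fungal staining.
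4. Rinse thoroughly and acidify in 1% HCl for five to ten minutes, as leftover alkali spoils the stain.
5. Stain in your ink and vinegar for five minutes at 90°C, then destain for at least twenty minutes in water with a little vinegar.
6. Mount in 50% glycerol, squash gently, and score at least 100 intersections per sample at 200×, confirming arbuscules at 400×.

For your first trial, pool the spare roots, clear them together, and compare 10, 20 and 40 minutes of bleaching. Include some colonised leek if you have any, to show whether the fungus still stains.

If the roots fall apart, clear at 60°C for two to four hours, or at room temperature for a few days. If they stay brown, repeat with fresh bleach. If they are pale but the fungus is faint, shorten bleaching and acidify longer, then try 0.05% trypan blue in lactoglycerol. Once it works, run the eighty in small batches with treatments mixed across them.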